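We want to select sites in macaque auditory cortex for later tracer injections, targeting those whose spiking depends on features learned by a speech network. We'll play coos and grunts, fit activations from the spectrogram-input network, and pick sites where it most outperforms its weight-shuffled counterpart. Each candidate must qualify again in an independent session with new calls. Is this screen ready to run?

Chance winners are the usual hazard in a screen, and your independent session guards against those. Repetition cannot, however, expose a bias built into the comparator, and yours treats a dismantled model as an inexperienced one. Dismantling can cost information that a model has before it learns anything. The probable reason is that trained weights are comparatively large and saturate units when randomly reassigned.

A site driven by plain spectral energy could then show a big advantage, simply because the shuffled network has lost that energy pattern. It would qualify twice, and you would spend an injection on the wrong target. The little direct evidence available suggests that monkey vocalizations are particularly affected.

Change the comparator before starting. Generate the same architecture from its default initialization with several seeds, retaining the fixed preprocessing but none of the trained weights or normalization statistics. At each site, run your regression on the network's input spectrogram with matching lags. Expect the early untrained layers to roughly equal it, and investigate saturated or silent units if they trail badly. Then rank sites by their trained-minus-re-initialized score, and use that same measure in the confirmation session.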